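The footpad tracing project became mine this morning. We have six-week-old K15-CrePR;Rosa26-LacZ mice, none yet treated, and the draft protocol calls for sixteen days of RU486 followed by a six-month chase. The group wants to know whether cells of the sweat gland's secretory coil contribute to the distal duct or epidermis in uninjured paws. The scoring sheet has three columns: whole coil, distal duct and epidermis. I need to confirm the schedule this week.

I will induce these adults for sixteen days, as drafted. Age matters when a trace must begin in luminal cells alone, because adult K15-CrePR induction also marks myoepithelial cells. That job would call for dosing on postnatal days 5–9 and aging the mice afterward. Our question treats the whole coil as the source, so labeling both layers suits it. Since labeling patterns differ between labs, I will check that baseline label is confined to the coil, keep vehicle controls, and run the six-month chase.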